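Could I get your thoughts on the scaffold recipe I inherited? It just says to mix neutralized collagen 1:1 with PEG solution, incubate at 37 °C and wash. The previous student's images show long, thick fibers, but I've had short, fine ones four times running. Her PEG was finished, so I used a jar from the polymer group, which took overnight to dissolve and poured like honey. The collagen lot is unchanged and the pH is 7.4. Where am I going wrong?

The replacement PEG is very likely the wrong molecular weight. Long, thick bundles form with PEG around 8000, which dissolves within an hour or so and pours easily even at 20%. Overnight dissolution and a honey-like solution suggest hundreds of thousands or more, often labeled PEO. Even at equal crowding, larger PEG gives shorter, thinner fibers, possibly because its viscosity slows the movement of collagen into bundles.

Check the jar's label, then find what she used in her thesis, notebook or the purchasing records. You need her concentration too, as that is the second suspect: ordinary PEG also turns syrupy at around 50%. Diluting the borrowed polymer is unlikely to reproduce her result if the chain length differs.

If there's no record, buy PEG 8000 and make a 40% w/v stock in PBS. Your 1:1 mix halves that to 20%, roughly where the PEG coils fill the solution and crowd collagen into bundles. That is an estimate, so try 30 and 50% stocks too. Run a PBS-only control and your current PEG alongside, all from one tube of neutralized collagen. Give them an hour at 37 °C, wash twice with PBS and compare with her images at the same scale. Thick bundles should be visible in phase contrast, so you'll know in an afternoon.

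Look both before and after washing. If long fibers form and then disappear, you're breaking or discarding them, so use wide-bore tips, wash gently and avoid vortexing. Keep the initial mixing and the delay before warming consistent too, since bundling can begin as soon as the PEG goes in.

Should none of those work, check whether she dissolved her PEG in water or buffer, because salt strongly affects assembly. You can also hold the mix at room temperature for 30 to 60 minutes before warming, which favors thicker, longer fibers, although cooling alone is unlikely to match PEG 8000 bundles.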